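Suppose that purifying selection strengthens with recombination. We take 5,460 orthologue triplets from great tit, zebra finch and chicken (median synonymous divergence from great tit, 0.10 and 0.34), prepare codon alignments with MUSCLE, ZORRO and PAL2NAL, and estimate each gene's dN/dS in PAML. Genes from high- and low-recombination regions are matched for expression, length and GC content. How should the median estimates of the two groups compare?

If purifying selection is stronger where recombination is frequent, fewer mildly harmful amino acid changes should fix there, lowering dN relative to dS. I want to check that the method can report this faithfully in birds. Codon models were built for coding sequences from distinct species, diverged enough to contain substitutions but not so far that synonymous sites saturate. They also work best with reliable alignments and reasonably stable base composition.

Divergences of 0.10 and 0.34 sit comfortably in that range. A gene with roughly 300 synonymous sites would carry about 30 synonymous substitutions between the two songbirds, and multiple hits on the chicken branch are readily corrected. Such proteins generally align well, and ZORRO identifies doubtful columns for removal. Individual ratios will be noisy, but medians across large groups should be stable.

Base composition gives me more pause. Birds have GC-biased gene conversion, which increases with recombination and can fix harmful changes, potentially raising dN/dS in the very group where I expect it to fall. Matching for GC content does not remove this entirely, but it removes much of the contrast in long-term exposure. To reverse the medians, the remainder would have to outweigh stronger selection across a large share of the matched genes. I would expect it to alter the size of the gap more than its direction.

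I also need a gene's recombination class to have lasted while these substitutions accumulated. Avian karyotypes and broad recombination patterns are unusually conserved, so that is reasonable. Occasional rearrangements would blur the contrast somewhat without inverting it.

I therefore expect the high-recombination genes to have the lower median dN/dS. Both medians should lie well below one, with a modest gap and widely overlapping distributions. Matching for expression, length and GC content may narrow that gap, but under the stated assumption it should remain.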